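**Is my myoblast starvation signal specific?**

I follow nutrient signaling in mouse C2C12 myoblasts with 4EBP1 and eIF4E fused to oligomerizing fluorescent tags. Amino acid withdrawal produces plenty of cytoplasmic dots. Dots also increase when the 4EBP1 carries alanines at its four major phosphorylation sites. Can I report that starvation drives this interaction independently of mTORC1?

**Best answer:** Such increases can come from mTORC1 inhibition itself. In multivalent reporters, the four-site mutant remains responsive, probably through other phosphosites, so your result does not establish independence.

Convert the remaining serines and threonines to alanine too, or replace RAIP with alanines (less tested). At matched expression, require equally abundant dots after about 12 hours of vehicle or 50 nM Torin1. Then repeat the starvation and blot phospho-S6K and phospho-4EBP1. Reports are mixed and myoblasts may differ, so give your present mutant Torin1 as well.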